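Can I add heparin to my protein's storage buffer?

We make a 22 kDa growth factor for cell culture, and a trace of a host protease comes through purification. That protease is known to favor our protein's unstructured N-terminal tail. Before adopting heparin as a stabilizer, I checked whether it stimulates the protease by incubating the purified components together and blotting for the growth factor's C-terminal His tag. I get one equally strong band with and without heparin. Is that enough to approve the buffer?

Best answer: No, that blot is inconclusive. Your tag is at the end farthest from the expected cuts. A molecule missing its first 2 kDa would bind the antibody just as well and might be indistinguishable from the original band. Cofactors can also alter how far in a protease cuts, so visible fragments under some other condition would not validate this negative.

Make a test batch with a single fluorophore at the extreme N-terminus, for instance on an added cysteine if you can label it selectively. Remove unreacted fluorophore thoroughly. Incubate this batch with protease and heparin, alongside mixtures omitting each, and collect a time series.

Resolve it on a peptide-retaining gel such as Tris-Tricine. Do not run off the front or crop the bottom of the image, since your only visible product may be there. Read the fluorescence before staining.

Heparin is stimulating cleavage if even a tiny product accumulates faster than in both controls, with a matching decline in full-length signal. Nothing so far shows that it does. Test in the actual storage buffer, because activation can depend on salt.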